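A channel 40 µm deep, cast in a water-softening polymer and cellulose film, can end up just 10–20 µm deep once soaked and heat-sealed. From my reading, it copies its mold beautifully, so anyone inspecting it before sealing predicts too much flow.

I also read about mutant mice whose livers still stain for the enzyme that activates carbon tetrachloride, yet show no detectable injury after a dose, possibly because too little gets activated. In both cases, a true observation is taken to guarantee a later event that needs more.

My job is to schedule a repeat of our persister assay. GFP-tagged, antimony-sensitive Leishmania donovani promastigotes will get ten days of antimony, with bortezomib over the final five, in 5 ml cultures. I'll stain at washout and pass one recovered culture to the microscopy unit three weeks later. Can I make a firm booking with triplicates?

My stain sits where the unsealed channel and the liver section do, upstream of the event I need. Cells must still restart division, so counting them as future growers would make my booking too confident. Unlike the channel maker, I have no established treatment to prevent the failure, and its cause is unknown.

On this regimen, green, dye-excluding sensitive cultures mostly fail to regrow, and can do worse than resistant cultures that look nearly dead. Taking a provisional recovery probability of a quarter, all three of mine would fail about 40% of the time. Eleven would give 95% confidence of at least one. That rate is rough, so before booking I'll measure the fraction regrown at three weeks for this line and schedule, with antimony-only controls, and recalculate.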